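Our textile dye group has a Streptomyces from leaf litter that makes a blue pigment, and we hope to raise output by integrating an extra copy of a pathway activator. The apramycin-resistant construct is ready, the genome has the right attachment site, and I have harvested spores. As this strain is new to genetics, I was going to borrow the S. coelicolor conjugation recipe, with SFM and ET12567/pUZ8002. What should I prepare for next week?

Above all, prepare a second mating agar. A borrowed recipe can give nothing simply because SFM doesn't suit conjugation in your strain. Casein starch agar sometimes solves this, though the evidence is slim enough that you should run them together.

Combine 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter at pH 7, and add 10 mM MgCl₂ to both media. Have the construct ready in S17-1 too, since recipients that accept methylated DNA may give upwards of ten times as many colonies with it.

Treat spores at 50 °C for ten minutes, followed by two hours in broth at 37 °C. On each agar, pair 10⁷ and 10⁸ spores with 10⁷–10⁸ washed cells of each donor, and include a plasmid-free control. Following 14–20 hours at 30 °C, apply nalidixic acid and apramycin at pretested doses.

Reserve incubator space for at least ten days. Late, shiny colonies without spores may be exconjugants altered by magnesium, so restreak them selectively without added magnesium or calcium. Verify integration by PCR before comparing dye yields.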